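Reporter assays on epithelial sheets are meant to measure how many cells in the sheet accept a delivery from above. Yet the rare positives can be unpolarised cells lying on top. Barrier tests pass because the layer underneath is intact, and flow cytometry mixes both populations, so delivery is overstated.

Any assay that pools a structure with its surroundings can mislead in this way, even while a control designed for another question looks perfect. Users of our display facility should bear this in mind for requests like the following.

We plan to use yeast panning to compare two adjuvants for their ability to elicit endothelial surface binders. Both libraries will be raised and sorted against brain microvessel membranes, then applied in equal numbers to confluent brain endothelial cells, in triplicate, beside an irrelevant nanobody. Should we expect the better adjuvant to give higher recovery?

Scraping pools the cells with the extracellular matrix they deposit. Yeast on that matrix enter your total as overlying cells enter the reporter count. The irrelevant nanobody, like the barrier test, answers another question, namely whether yeast stick indiscriminately.

Microvessel membranes can carry matrix, and libraries made against them can contain more matrix binders than surface binders. Expect recovery to overstate surface binding, perhaps unequally. The apparent winner could simply be the adjuvant that provokes more antibodies to matrix.

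We recommend preparing matrix from your target cells, since collagen alone lacks most of its antigens. Treat cultures briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, rinse well, and verify that matrix remains. In the first round and any that follow, rock each library on matrix for two hours at 4°C, then move the unbound yeast to cells for two more. Report cell recovery, matrix recovery and their ratio for each library before attempting a ranking.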